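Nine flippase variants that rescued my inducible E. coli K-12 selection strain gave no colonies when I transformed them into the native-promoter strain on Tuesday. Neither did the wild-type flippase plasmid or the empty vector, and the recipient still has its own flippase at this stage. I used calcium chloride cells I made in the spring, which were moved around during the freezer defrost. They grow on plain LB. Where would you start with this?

I'd start by making fresh competent cells. The empty vector failed too, so this says nothing against your variants. Calcium chloride cells readily lose competence when they warm up, and growth on plain LB only shows that they're alive. The next possibility is the plates (wrong antibiotic or too much), followed by a slip in the heat shock or recovery.

One experiment will separate these. Transform old and fresh cells with 1 ng of a trusted plasmid such as pUC19 and, separately, 10 to 50 ng of your empty vector, using the appropriate antibiotics and a no-DNA control. Also streak a strain already carrying your vector on Tuesday's batch of plates. If that streak fails, repour them. If only the fresh cells transform, discard the spring batch. If the trusted plasmid works but your vector doesn't on good plates, check the preps on a gel and check compatibility with any resident plasmid. Decent cells should give hundreds of colonies or more per nanogram of pUC19.

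For the new batch, dilute an overnight culture 1:100 into 50 mL LB and grow to an OD600 of about 0.4. Chill, spin cold, resuspend gently in 25 mL ice-cold 100 mM calcium chloride and leave on ice for 30 minutes. Spin again and resuspend in 2 mL of the same, with 15% glycerol if freezing. Give 100 µL cells 30 minutes on ice with DNA, 45 seconds at 42°C and two minutes on ice, then recover in 900 µL SOC for an hour at 37°C. If anything is temperature sensitive, recover for 90 minutes and incubate at 30°C. Plate both 100 µL and the pelleted remainder.

Include the wild-type plasmid, and all nine variants if DNA is plentiful, since you may then be finished the next morning. If fresh cells also perform poorly, electroporate about 1 ng into cells washed three times in cold 10% glycerol.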